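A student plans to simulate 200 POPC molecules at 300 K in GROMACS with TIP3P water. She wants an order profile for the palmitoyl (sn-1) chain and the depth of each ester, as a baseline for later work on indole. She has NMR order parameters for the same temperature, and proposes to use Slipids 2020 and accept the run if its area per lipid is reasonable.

The original and 2020 Slipids versions give this bilayer the same area per lipid but different structures near the esters.

1. What would her acceptance test miss?

It would miss a severalfold larger sn-1 order error, spurious splitting at sn-1 C2 and C3, and esters that overlap in depth. These accompany the update's improved headgroup and glycerol order.

2. What would justify keeping the update?

She should run both versions without solute for about 200 ns at identical settings, then compare per-hydrogen order with NMR for each segment. Warning signs are a mean absolute sn-1 error near 0.03 instead of 0.01, hydrogens on sn-1 C2 or C3 differing by over 0.02, or matching mean ester depths. An update that passes can stay. If both fail, she should inspect topology, settings, sampling and analysis. The comparison cannot tell whether the glycerol refit or a faulty torsion is responsible.

3. What should she otherwise run?

The original avoids the defect under either explanation. She should use its POPC parameters with both cutoffs at 1.4 nm, Verlet lists, particle-mesh Ewald and dispersion corrections.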